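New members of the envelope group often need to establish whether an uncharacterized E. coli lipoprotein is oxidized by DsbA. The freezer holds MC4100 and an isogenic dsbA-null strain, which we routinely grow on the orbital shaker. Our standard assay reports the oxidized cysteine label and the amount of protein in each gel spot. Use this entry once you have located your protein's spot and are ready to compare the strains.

1. Grow each strain at 37 °C in a 15 mL screw-cap tube filled completely with MOPS-glucose and sealed. This step matters most, because even identically shaken cultures let some substrates gain disulfides without DsbA.
2. Grow a shaken pair too, since a requirement at low oxygen may not hold in air.
3. Inoculate lightly and read density from spare tubes, so that most protein is made after oxygen drops and harvest tubes stay shut.
4. At OD600 0.4, or sooner if growth is flattening, uncap and immediately add 1.8 mL to 200 µL of ice-cold 100% (w/v) TCA. Chill for at least 20 minutes to preserve the thiol state, then run the assay.
5. Normalize to abundant cytoplasmic spots, because using total label shrinks real differences.
6. Divide wild-type label per protein by the mutant value within each condition. A repeatable ratio of 1.5 or above marks a candidate.
7. Confirm that OmpA loses the most label in the sealed mutant, as the supporting evidence comes from one strain background. If it stays oxidized, look for bubbles, oxidants in the medium or slow handling.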